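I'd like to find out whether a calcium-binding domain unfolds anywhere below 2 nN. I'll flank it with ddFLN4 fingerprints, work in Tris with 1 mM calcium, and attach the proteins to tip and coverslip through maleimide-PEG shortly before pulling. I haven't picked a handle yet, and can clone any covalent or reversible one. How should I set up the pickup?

Consider what each handle lets the rest of the chain go through. Links that are toughened by repeated strain only get that benefit if something else gives way first and leaves them intact.

For you, those links are the anchors. An unbreakable handle would expose them while new, so your traces could end early and make the domain seem stable over forces it never felt.

On maleimide-thiol anchors, covalent pickup can actually top out below a strong reversible pair. Repeated pulls probably trigger ring hydrolysis that strengthens the adduct, whereas a once-pulled tether keeps the weaker, closed ring. Choose Fgβ/SdrG, and cycle the same tip repeatedly. Check in a pilot that single tethers with both fingerprints reach 2 nN, and if the domain stays folded, claim stability only as far as those tethers went.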